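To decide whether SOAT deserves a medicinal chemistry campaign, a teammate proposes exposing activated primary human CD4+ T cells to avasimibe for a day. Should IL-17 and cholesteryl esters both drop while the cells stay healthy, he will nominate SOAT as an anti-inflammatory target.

He risks nominating the wrong enzyme. In these cells, avasimibe also suppresses glucosylceramide synthase, depletes plasma membrane hexosylceramide and increases ceramide. He should quantify both lipids across parallel vehicle, avasimibe, pactimibe and eliglustat cultures. Pactimibe, dosed for the same ester depletion without toxicity, tests SOAT while sparing the synthase. Eliglustat tests the synthase selectively, which PDMP cannot do.

If eliglustat alone reproduces the IL-17 drop, he should pursue the synthase, and if both do, keep both candidates. He should nominate SOAT if pactimibe alone reproduces it with sphingolipids unaltered.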